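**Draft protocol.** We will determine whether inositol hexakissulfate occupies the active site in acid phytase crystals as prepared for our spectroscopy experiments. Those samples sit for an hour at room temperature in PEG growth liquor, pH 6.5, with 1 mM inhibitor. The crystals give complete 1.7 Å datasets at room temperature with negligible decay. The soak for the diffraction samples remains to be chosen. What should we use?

**Comments.** Radiation damage is the obvious worry, but these crystals last through a dataset.

Testing at a single default can understate what molecules do elsewhere. Thus the protease caspase-8 seems poor at cutting gasdermin E until the buffer is mildly acidified. Likewise, your inhibitor gains roughly a hundredfold in potency from pH 5.5 to 3.0, so anyone seeking a complex should soak in concentrated acidic buffer.

You, however, are asking what the spectroscopy samples contain. An empty site at pH 6.5 would be a valid answer, so use the ordinary soak.

1. Add 1 mM inhibitor to growth liquor at pH 6.5.
2. Soak for an hour and collect at room temperature.
3. Inspect omit maps for the whole ligand, and report the result for those conditions.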